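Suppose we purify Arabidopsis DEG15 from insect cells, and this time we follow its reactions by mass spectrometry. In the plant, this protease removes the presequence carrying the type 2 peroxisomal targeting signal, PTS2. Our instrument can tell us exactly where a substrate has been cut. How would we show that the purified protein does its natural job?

Most of you would map the cut in the malate dehydrogenase precursor. But an unrelated protease reportedly hits that very site, so even perfect mapping cannot establish specificity. DEG15 from E. coli is described as cutting this precursor while sparing those of thiolase and citrate synthase, which gives us reason to check our insect-cell protein. Assay all three against buffer and inactive enzyme. A failure counts only if that substrate is demonstrably cleavable, by non-denatured wild-type cotyledon extract but not deg15 knockout extract. We go ahead when all three mature and our negative controls show no product.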